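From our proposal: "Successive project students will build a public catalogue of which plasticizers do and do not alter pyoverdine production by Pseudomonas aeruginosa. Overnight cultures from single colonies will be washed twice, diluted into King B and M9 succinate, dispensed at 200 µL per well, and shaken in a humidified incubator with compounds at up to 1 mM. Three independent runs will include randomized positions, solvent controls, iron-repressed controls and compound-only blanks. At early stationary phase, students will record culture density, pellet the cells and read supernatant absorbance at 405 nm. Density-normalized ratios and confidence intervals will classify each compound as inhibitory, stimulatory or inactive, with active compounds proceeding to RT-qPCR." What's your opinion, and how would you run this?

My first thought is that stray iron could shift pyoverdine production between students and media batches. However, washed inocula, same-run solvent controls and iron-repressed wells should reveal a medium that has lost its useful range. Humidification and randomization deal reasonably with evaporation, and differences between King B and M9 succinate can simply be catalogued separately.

Because the catalogue will also say what does not alter production, I next ask what all the negative results would have in common. The media and runs vary, but the vessel never does. A well mixes and aerates less effectively than a shallow flask culture, which could affect both the cells and the dispersal of oily compounds. Dividing by solvent controls cancels that only if the relative response stays the same, and following up hits alone will never test it.

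Whether it stays the same is beyond what reasoning can settle. Experimental evidence in P. aeruginosa suggests that microplates can hide substantial inhibition: plasticizers that appear inert there in both King B and M9 succinate can clearly reduce pyoverdine in flasks. The cause is unproven, and it is unclear how widely this holds across strains, but agreement between two media is not enough to trust a negative.

I would add one step before anything is catalogued as inactive. Retest each plate negative in shaken flasks filled to one-tenth of their volume with M9 succinate, at 1 mM if growth remains normal, in three independent runs with their own solvent controls and blanks. Publish the plate and flask results side by side, and send compounds active in either format to RT-qPCR in that format.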